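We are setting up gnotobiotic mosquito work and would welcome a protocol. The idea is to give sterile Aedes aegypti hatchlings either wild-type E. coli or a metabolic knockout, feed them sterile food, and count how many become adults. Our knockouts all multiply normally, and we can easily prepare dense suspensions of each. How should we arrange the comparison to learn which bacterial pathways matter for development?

Build it around a small inoculum. Dense suspensions can make a useful pathway look irrelevant: on fish food, MG1655 ΔfadE and ΔfadH perform like wild type at about 10⁸ CFU/mL, but bring only around half to two-thirds of larvae to adulthood from a low dose. Other pathways and diets may or may not behave this way, so check yours as follows.

1. Try wild type at 10³ CFU/mL, confirming the dose by plating. Increase it if development is unreliable.
2. Test every knockout and wild type at that dose and at about 10⁸ CFU/mL, with axenic controls.
3. Keep one larva per well on equal food, and log emergence, stalling and death daily for 14 days.
4. Measure CFU in the water over time and in larvae, fourth instars included.

Where a low-dose deficit comes with reduced counts, try an intermediate dose and settle growth or colonization first. Where the doses agree, nothing suggests masking. Where only the low dose shows a deficit and counts are normal, continue screening low and confirm the gene by complementation.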